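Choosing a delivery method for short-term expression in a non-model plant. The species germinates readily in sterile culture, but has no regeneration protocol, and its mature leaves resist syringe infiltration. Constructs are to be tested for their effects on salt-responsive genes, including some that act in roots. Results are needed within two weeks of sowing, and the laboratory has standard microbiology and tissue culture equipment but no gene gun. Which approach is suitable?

The best choice is Agrobacterium vacuum infiltration of whole sterile seedlings. It needs no regeneration, young tissue is usually more receptive than mature leaves, and roots and shoots can be exposed together.

Use seedlings three to five days old. Resuspend an overnight culture of a disarmed strain, such as GV3101 or EHA105, to OD600 0.5 in half-strength MS with 10 mM MES (pH 5.6) and 150 µM acetosyringone. After two hours, add 0.005% Silwet L-77, submerge the seedlings and apply vacuum twice for two to five minutes. Blot and co-cultivate for two to three days at 22 °C, then rinse and transfer to medium with 200 mg/L timentin. After a day's recovery, apply 100 to 200 mM NaCl for 3 to 24 hours, and harvest roots and shoots separately for RT-qPCR. This finishes by about day 12.

Root delivery is the main uncertainty. In ice plant, for example, EHA105 gives expression mainly in cotyledons and little or none in roots, even wounded ones. Your species may differ, so first compare strains by staining whole seedlings for intron-containing GUS, which the bacteria cannot express. Include Agrobacterium rhizogenes A4, which may give transient root expression within days, and test constructs only in organs that stain.

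Agrobacterium itself alters stress gene expression, making empty-vector controls essential, both with and without salt. Use at least three pools of ten seedlings per treatment. Because patchy expression dilutes effects on endogenous genes, a co-delivered salt-responsive promoter driving luciferase, normalized to a constitutive reporter, is often more sensitive.

If roots transform poorly, PEG transfection of seedling root protoplasts gives results within a day or two of isolation and suits cell-autonomous responses, although digestion and the osmoticum impose their own stress. Composite plants made with A. rhizogenes are better for root physiology and also need no regeneration, but usually take three to six weeks, so they are best kept for confirming promising constructs.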